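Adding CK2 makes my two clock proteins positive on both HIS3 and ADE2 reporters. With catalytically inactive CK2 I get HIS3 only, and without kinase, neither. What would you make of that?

Most likely, phosphorylation by CK2 strengthens the interaction, while inactive CK2 supports a weaker one. ADE2 is the more stringent reporter, so HIS3 alone usually means weak binding. I'd call it enhanced by CK2 activity for now.

There are three plausible sources of the residual signal:

- Inactive CK2 may bridge or stabilise the two proteins. Test its binding to each, and blot to see whether their levels rise.
- Some phosphorylation may remain, through residual activity or association with yeast's own CK2. Look for a phosphatase-sensitive shift on a Phos-tag gel, and try a second catalytic mutant.
- The CK2 construct may raise HIS3 background. Test both versions with each clock protein against the empty partner vector, and suppress any growth with 3-AT.

I'd start by spotting tenfold dilutions of your three strains and those controls on 0, 1, 2.5, 5 and 10 mM 3-AT, using several independent transformants. If the inactive CK2 strain outgrows its empty partner controls, the weak interaction is real. Check that both kinases are expressed equally too, since a less stable mutant could give this whole pattern without phosphorylation mattering.

For firmer evidence, mutate the candidate CK2 sites to alanine, which should reduce the active kinase result to HIS3 only. If the sites are unknown, compare pull-downs using purified proteins and CK2 with and without ATP.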